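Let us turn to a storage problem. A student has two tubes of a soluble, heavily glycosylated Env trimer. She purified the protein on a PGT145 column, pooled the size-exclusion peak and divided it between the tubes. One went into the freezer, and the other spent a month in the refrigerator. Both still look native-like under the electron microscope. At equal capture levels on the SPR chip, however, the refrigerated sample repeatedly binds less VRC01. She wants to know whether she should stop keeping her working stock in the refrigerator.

Some of you will want to blame the column, so recall when that would be reasonable. An apex antibody can pull a particular subset of glycoforms out of a harvest, and that subset can bind differently at the distant CD4 site while looking perfectly native. If one tube had come from PGT145 and the other from PGT151, we would have to untangle purification from storage.

But where did her tubes come from? She filled both from one pool, after purification. Whatever the column selected, it selected equally for both, so it cannot explain a difference between them. She has no need to compare resins to answer this question.

The ordinary reading is therefore right: the refrigerated protein has lost binding activity relative to the frozen protein. Negative-stain images are too coarse to exclude local damage. She should keep single-use frozen aliquots. If she wants a refrigerated working stock, she can run a normal stability time course against freshly thawed material and set its expiry before binding leaves her acceptance range.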